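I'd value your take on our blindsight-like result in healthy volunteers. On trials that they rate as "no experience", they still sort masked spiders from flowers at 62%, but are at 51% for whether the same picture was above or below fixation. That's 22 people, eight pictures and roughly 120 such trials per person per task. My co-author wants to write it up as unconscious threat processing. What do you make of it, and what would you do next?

I'd first check whether the mask hides one category better. If 62% of "no experience" trials are flowers, answering "flower" whenever you see nothing scores 62%, while location stays at chance. People may also be glimpsing shape, such as legs versus petals, without reporting it. With about 2,640 trials per task, 62% is unlikely to be noise, but nothing yet implicates threat.

Check ratings, responses and accuracy by picture, since one or two could carry the effect. Then compare d′ between tasks within participants. Pure guessing predicts zero on unseen trials. Analyse all trials too, because selecting on ratings can mimic unconscious perception.

Next, I'd use perhaps 20 new pictures per category, matched for spatial frequency, adding harmless spidery shapes. Run a present/absent pilot, adjusting each picture's contrast until detection is similar. Interleave the tasks and test awareness with two-interval confidence judgements. If the harmless shapes do equally well, shape explains it. A threat claim also needs something like skin conductance.

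If d′ holds up, I'd report "above-chance categorisation without reported awareness".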